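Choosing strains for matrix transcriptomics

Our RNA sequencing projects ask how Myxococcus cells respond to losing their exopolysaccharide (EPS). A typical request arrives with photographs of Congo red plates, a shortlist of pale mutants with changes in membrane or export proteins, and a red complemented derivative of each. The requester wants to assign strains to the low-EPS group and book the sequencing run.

Most people would group the palest mutants and trust complementation as confirmation. However, staining doses of Congo red can inhibit envelope mutants whose EPS is normal, and complementation reverses that too. You could end up attributing an envelope stress response to EPS loss.

1. Spot the parent, mutants, complemented derivatives and an EPS-deficient reference with and without dye. Growth that thins only on dye points to toxicity.
2. Count colonies from triplicate tenfold dilutions on both media, because crowded spots conceal deaths. Plating efficiency is the titer with dye divided by the titer without. Parent efficiency over mutant efficiency measures sensitivity.
3. Prepare separate 0.5% agar plates with 20 µg/mL trypan blue or 50 µg/mL calcofluor white, since a sensitive strain might also lack EPS. Read them after five days at 33°C, requiring similar growth and a faint reference.
4. Admit only mutants that stain weakly on both, because every expression contrast depends on this grouping. Analyze sensitive, normally staining strains separately.
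5. Record normal staining as "no detectable EPS defect," because plates can overlook small reductions.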